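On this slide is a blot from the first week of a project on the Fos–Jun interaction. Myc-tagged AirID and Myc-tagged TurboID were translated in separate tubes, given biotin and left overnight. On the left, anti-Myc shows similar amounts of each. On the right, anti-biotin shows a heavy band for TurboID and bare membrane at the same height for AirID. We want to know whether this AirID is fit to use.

What does it take to produce that band? The enzyme must activate biotin, and it must also offer a lysine to receive it. We take the second requirement for granted with TurboID and BioID. Yet free AirID can be active and show no self-labelling. Perhaps its lysines are out of reach. We do not know, and the evidence is too limited to exclude traces. Either way, this slide cannot answer our question.

So we supply the recipient. Add biotin, ATP and an AviTag protein of a different size, and compare tubes with and without AirID. If that substrate gains biotin, we have catalysis.

To show proximity labelling, attach AirID to Fos and let it bind Jun for an hour at 26 °C. Follow with three hours in 500 nM biotin. We want Jun labelled, with little signal when we substitute free AirID or an unrelated prey. A no-template lane identifies the extract's own bands. The Fos fusion may be labelled as well, as fusions can be, but keep your eyes on Jun.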